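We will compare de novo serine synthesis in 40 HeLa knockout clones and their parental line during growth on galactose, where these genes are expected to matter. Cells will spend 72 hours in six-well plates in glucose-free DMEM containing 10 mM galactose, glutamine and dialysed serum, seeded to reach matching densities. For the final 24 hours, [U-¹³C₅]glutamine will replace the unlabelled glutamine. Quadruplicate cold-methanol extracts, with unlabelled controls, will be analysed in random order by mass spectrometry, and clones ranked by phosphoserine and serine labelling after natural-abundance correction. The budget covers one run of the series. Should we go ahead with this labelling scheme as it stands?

Let's start with the glutamine carbon. It becomes glutamate, then α-ketoglutarate, and enters the TCA cycle, where much of it leaves as CO₂ or aspartate. To reach serine, it must pass from oxaloacetate through PEP carboxykinase and up to 3-phosphoglycerate. That can happen without glucose, but our cells also have galactose, which feeds unlabelled carbon into the same pool from above. Galactose enters slowly, yet serine synthesis needs only a modest flux, so we cannot assume glutamine supplies most of it.

A clone making plenty of serine from galactose could therefore show almost no label, while one with altered TCA metabolism could label more strongly without making more serine. Phosphoserine does not rescue us. Its small pool turns over quickly, so after 24 hours its enrichment mostly mirrors that of 3-phosphoglycerate. We would be ranking carbon source, possibly near the detection limit. Matched densities, randomisation and natural-abundance correction cannot fix that.

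Now take the nitrogen. Glutamine's α-nitrogen stays on glutamate, and phosphoserine aminotransferase transfers it to the serine backbone whichever source supplied the carbon. Other transaminases will dilute that label, but we can measure glutamate enrichment in the same extracts and correct each clone for it.

Once made, serine can enter protein, become glycine or leave the cell. Dialysing the serum does not remove DMEM's own 0.4 mM serine, which exchanges with the intracellular pool, so much of the new serine may end up in the medium we would discard. Removing serine would raise enrichment, but would also change the growth condition and induce the pathway we want to compare.

As it stands, the scheme carries a serious risk of spending our one run on a ranking that does not reflect serine synthesis. We should switch to [α-¹⁵N]glutamine and rank by labelled serine, normalised to glutamate enrichment and cell number. We should include spent medium in that measurement, and confirm on a few parental wells that the signal is measurable before committing the 40 clones.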